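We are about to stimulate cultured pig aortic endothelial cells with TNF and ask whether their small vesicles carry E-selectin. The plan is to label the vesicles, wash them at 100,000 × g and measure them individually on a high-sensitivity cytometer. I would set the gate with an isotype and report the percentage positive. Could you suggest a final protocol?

Base the call on vesicles that should have no E-selectin. An isotype gate can count antigen-free vesicles as positive, a problem you should expect and look for in your pig material.

Choose at least two pig cell types and confirm that they lack E-selectin even after your TNF treatment. False staining varies with the source, which makes one comparison unsafe. Isolate their vesicles alongside the endothelial ones, then label equal quantities with an identical concentration of the same antibody. Take an isotype, a known positive and antibody in buffer through the whole procedure as well.

Your wash also deserves attention. Spinning at 100,000 × g can bring antibody aggregates down with the sample. Small vesicles without an antigen can look largely positive after that spin and almost negative after size-exclusion or TIM4-affinity washing. If your negatives or the antibody-only tube light up, try one of those washes on the full set.

Report a percentage only when the endothelial signal stands above each negative source in independent preparations. Failing that, conclude that you detected no specific E-selectin staining.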